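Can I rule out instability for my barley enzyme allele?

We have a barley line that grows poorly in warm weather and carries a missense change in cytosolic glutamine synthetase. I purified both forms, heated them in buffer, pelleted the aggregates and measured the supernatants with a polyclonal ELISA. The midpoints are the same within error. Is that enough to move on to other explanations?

Your curves arise because heated molecules unfold, stick together and leave the supernatant. The sticking depends on their surroundings. Plant cytosol is dense with macromolecules that favour association, so a tie in dilute buffer can be a false negative.

Repeat the comparison with a crowder alongside plain buffer. Bring each form to 1 mg/ml and add three volumes of either buffer or 40% (w/v) Ficoll 70, using a positive-displacement pipette. Heat all four mixtures together for two hours across your temperature range, in triplicate, leaving matching tubes at 4°C. Chill, spin at 10,000 × g for 20 minutes, and fit the percentage remaining relative to those cold tubes.

Subtract the wild-type midpoint from the mutant's in each medium. If the Ficoll gap minus the buffer gap is negative, with a confidence interval excluding zero, your first assay missed a weakness. Ficoll slows pelleting, so confirm by diluting cooled samples to the same low Ficoll concentration before spinning.

Evidence for such hidden defects is limited, and yours may tie again, but check before moving on.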